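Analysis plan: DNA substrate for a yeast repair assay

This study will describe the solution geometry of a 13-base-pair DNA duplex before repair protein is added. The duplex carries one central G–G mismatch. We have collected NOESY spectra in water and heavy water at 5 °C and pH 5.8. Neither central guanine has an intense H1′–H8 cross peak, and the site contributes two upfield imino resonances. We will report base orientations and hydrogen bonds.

Our working model will be a Hoogsteen pair alternating between syn–anti and anti–syn, with only the anti imino bonded. Weak NOEs will not be read as anti, because exchange can broaden syn peaks, and an exposed imino can persist under these conditions. We will substitute N1-methyl-2′-deoxyguanosine for one guanine to trap one orientation, then record an aromatic carbon–proton correlation spectrum. Acceptance requires a C8 about 4 ppm downfield of anti values, loss of the exposed imino, and little movement of the other iminos. Trapping has been tested in few duplexes, so these checks are mandatory.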